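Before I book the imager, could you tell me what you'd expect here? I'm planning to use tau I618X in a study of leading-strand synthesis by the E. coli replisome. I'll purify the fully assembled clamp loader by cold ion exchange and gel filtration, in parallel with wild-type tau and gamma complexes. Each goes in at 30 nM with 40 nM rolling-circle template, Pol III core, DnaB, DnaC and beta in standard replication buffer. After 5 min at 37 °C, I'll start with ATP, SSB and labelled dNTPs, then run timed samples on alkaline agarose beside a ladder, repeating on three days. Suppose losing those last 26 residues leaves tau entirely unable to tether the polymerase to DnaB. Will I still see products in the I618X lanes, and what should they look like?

Tau speeds the fork by holding both Pol III and DnaB. With that bridge, the fork moves at roughly 500 nucleotides per second or more. Without it, DnaB still unwinds at a few tens of base pairs per second, and core on a beta clamp can copy the template as it emerges.

Could the truncation simply leave you with a dead clamp loader? That seems unlikely. Loading uses domains I to III, far from the deletion, and gamma lacks the whole tau-specific end yet loads beta well. You're also isolating assembled complexes under gentle conditions alongside the controls. Some loss of activity would mainly reduce how many templates get extended.

So yes, you should see products, and the I618X lanes should resemble the gamma lanes, with a fainter smear creeping upward from the starting strand. As a rough guide, expect it to gain one to a few kilobases per minute, while wild-type products reach tens of kilobases within a minute. Book the imager, and allow enough exposure for the weaker lanes.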